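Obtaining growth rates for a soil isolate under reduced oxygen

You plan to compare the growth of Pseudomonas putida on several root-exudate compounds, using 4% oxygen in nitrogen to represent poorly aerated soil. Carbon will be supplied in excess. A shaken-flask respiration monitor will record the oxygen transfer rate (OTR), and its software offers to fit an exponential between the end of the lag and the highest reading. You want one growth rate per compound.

Check the curve's shape before accepting that window. On oxygen-poor gas, Methylococcus capsulatus leaves exponential growth hours before its OTR levels off, so a fit extending to the plateau comes out low. This is established for one strain at 3.4% oxygen, and your isolate may or may not behave similarly.

For every compound, plot ln(OTR) against time. Mark where the first straight rise ends, then mark where OTR becomes level. Any gap between the marks is a shoulder, which does not belong in a growth-rate fit.

To identify what limits the plateau, repeat at several filling volumes and line up the exponential phases. Estimate each ceiling by multiplying the transfer coefficient by the oxygen saturation concentration at 4% oxygen. Larger fills that slow sooner and settle lower, near their ceilings, indicate oxygen transfer limitation. A rounded curve is not enough to diagnose a nutrient shortage.

Where the marks coincide, fit right up to the corner. Where they are separate, override the software and report the slope up to the first mark.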